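How can a working assay overlook what it was built to find? Calcium entering red cells can be measured from the magnetic resonance peaks of a calcium binder. At room temperature, one calcium-carrying form, probably attached to protein, smears into the baseline, so counting the visible peaks understates uptake.

Likewise, a PCR screen recognises one Listeria lineage by a marker gene. Some members lack that gene, probably because mobile DNA has deleted it, and are discarded as unrelated. Both methods equate the target with one of its forms.

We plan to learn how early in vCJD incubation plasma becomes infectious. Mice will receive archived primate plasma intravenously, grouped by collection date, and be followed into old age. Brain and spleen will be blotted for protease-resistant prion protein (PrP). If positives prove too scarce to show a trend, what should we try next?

Here too, one signature stands for every case, so infections lacking it will be scored as absent. Mice with PrP confined to the spinal cord resemble the hidden peak, since another measurement reveals them. Sick mice with no detectable abnormal PrP resemble the markerless bacteria. Both forms occur after intravenous plasma and both transmit, so the blots could place the onset of infectivity too late.

Widen the scoring before enlarging the groups, which means saving tissue from the outset. Fix half the brain and the cervical, thoracic and lumbar cord of every mouse, including healthy survivors and age-matched controls given uninfected plasma. Run PrP immunohistochemistry and score lesions blind. Count specific deposits anywhere as infection. Unlike Listeria, markerless cases cannot be settled by sequencing, so list unexplained signs or lesions as suspected disease, exclude other causes, and bioassay frozen tissue where necessary.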